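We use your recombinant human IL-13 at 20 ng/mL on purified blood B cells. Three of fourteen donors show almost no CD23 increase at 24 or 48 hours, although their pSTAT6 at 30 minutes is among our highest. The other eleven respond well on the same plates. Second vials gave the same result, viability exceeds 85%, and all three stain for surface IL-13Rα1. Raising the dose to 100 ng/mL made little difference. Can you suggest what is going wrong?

Strong pSTAT6 shows that the IL-13 is active, so this most likely reflects a donor difference in later signaling or CD23 expression. I would check these in order:

1. These donors may express more IL-13Rα1-LOR1a, a truncated receptor isoform. It triggers pSTAT6 and stains like the full-length receptor, but antagonizes it and induces CD23 poorly. This fits your pattern but needs confirming: compare the truncated-to-full-length ratio with responders by isoform-specific RT-qPCR. Collect RNA when you read CD23, since the ratio shifts in culture.
2. CD23 may already be high, or the B-cell mix may differ. Compare raw unstimulated and stimulated intensities in your existing files, since a high baseline compresses fold change. Then gate with IgD and CD27, because memory-rich samples can show less induction. If so, compare donors within naive cells.
3. CD23 may be induced but shed. Measure soluble CD23 in the supernatant, or add an ADAM10 inhibitor such as GI254023X and see whether surface staining recovers.
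4. Your antibody may recognize these donors' CD23 poorly. Try a clone against a different epitope, especially if baseline staining is also absent.
5. Signaling may start normally but fade early. Compare pSTAT6 at 30 minutes, 4 hours and 24 hours.

The quickest way to separate these is to run the three donors beside two responders with medium, IL-13 and IL-4 at 20 ng/mL. At 24 hours, stain, save supernatants and measure FCER2 (CD23) mRNA and both receptor transcripts. Normal FCER2 induction points to shedding or detection. Flat FCER2 with a high isoform ratio supports the first explanation. With an ordinary ratio and a normal IL-4 response, it suggests insufficiently sustained IL-13 signaling.

If CD23 stays flat, use CCL17 as a second readout before classifying these donors as poor responders despite their pSTAT6. Germline epsilon transcripts are unreliable here, because IL-13 alone may not induce them in primary B cells.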